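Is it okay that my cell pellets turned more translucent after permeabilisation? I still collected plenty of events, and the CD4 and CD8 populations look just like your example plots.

Yes, that's normal. Permeabilisation extracts lipids and some cell contents, so the cells scatter less light and the pellet looks glassy. With plenty of events and clear CD4 and CD8 populations, there's nothing to fix.

The pellets are looser and easier to lose at this stage, so spin at about 600 to 800 g for five minutes and leave a little liquid behind when you remove the supernatant. Forward scatter often drops too, so set your scatter gates on cells that have had the same fixation and permeabilisation.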